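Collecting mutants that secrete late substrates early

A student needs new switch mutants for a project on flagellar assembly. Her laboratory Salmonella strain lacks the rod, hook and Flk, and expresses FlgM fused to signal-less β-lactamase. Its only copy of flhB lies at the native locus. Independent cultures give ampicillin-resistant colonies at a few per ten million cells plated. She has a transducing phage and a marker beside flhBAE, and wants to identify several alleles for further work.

Selections of this kind need special handling when the commonest class has been blocked, as happens when a second flhB copy masks recessive alleles. The rare survivors are then enriched for secY mutants that export the reporter through Sec and for mutants with partly defective flagellar pores. This strain, however, has a single flhB. Nothing masks the common class, and the colony frequency is far above the roughly one per billion expected of those rare classes. The student should treat flhB as the leading candidate and map in the ordinary way.

1. Choose one colony from each culture, so that the isolates are independent. Streak each to single colonies and freeze a stock.

2. Confirm resistance on the selection medium, with the parent on the same plate as a negative control.

3. Introduce the marker beside flhBAE by transduction from a donor that is wild type in this region. Select for the marker and score ampicillin resistance. If the mutation is linked, a share of the transductants will become sensitive as the wild-type sequence replaces it.

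4. Amplify and sequence flhB from the linked isolates, and compare each sequence with the parent's. Note where each change falls relative to the cleaved cytoplasmic domain.

5. Use a marked transductant that stayed resistant as a donor to move each allele into a fresh parent. Confirm that resistance accompanies the sequence change.

6. Measure the ampicillin minimum inhibitory concentration of each rebuilt strain, using matched inocula and replicate cultures, and choose alleles that span the range.

An occasional unlinked isolate can be mapped separately. There is no reason to build export-deficient derivatives of the whole collection or to sequence secY routinely. A linked flhB change that reproduces the phenotype in a clean background is the switch mutant she set out to find.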